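A treatment can wreck most of a specimen and spare the small feature by which it is detected. Anchored, enclosed or plentiful features are especially apt to persist.

Consider the exon junction complex, a group of proteins deposited on RNA during splicing. The detergent Empigen strips away loose associations, but this complex is locked around the RNA. Capturing even a subunit that is held indirectly therefore still recovers the RNA.

Consider also tissue-supporting protein sheets dissolved with collagenase for mass spectrometry. Much of their collagen IV becomes fragments that routine searches overlook. It remains a major signal regardless, probably because its end domains resist the enzyme and yield readily detected peptides.

Worked case.

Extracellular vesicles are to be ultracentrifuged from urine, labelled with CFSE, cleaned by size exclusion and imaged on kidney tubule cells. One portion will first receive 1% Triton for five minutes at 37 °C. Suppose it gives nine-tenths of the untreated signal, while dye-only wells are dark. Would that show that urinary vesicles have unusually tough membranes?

The inference takes a surviving signal for a surviving whole, although a remnant can suffice. Triton matches Empigen or collagenase, and bulky material bearing amines matches the protected RNA or collagen ends. Unlike the locked complex, however, this survivor is unidentified. Crediting it to tough membranes could assign vesicles a property that belongs to contaminating protein.

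The result would show only that the control is not a blank. Tumour vesicle preparations can also keep almost all their cellular fluorescence after brief Triton, despite low dye-only and medium-only controls, and the reason is unknown. For urine, compare both eluates by particle count, fluorescence and electron microscopy. Bilayers would indicate incomplete lysis, which might simply reflect too little detergent, so pilot larger volumes and longer exposure. Fluorescent particles without bilayers would suggest aggregates and justify a density gradient before repeating the imaging.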